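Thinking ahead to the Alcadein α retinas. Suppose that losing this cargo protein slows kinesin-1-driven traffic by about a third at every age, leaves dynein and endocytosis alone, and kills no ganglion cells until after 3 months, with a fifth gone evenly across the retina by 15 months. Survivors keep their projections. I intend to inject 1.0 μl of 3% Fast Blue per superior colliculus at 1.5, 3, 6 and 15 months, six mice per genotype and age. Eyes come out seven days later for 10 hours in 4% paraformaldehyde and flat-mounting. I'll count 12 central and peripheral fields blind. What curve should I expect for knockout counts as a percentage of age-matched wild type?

A tracer count measures cells that both survive and become labelled, so the main concern is that slower transport could make living knockout cells look absent. Fast Blue travels from colliculus to retina retrogradely, using endocytosis and dynein, both of which are stipulated to be normal. Kinesin-1 does help deliver dynein to the terminals, so an indirect effect is conceivable.

The available time makes that unimportant. The mouse pathway is roughly 10 to 20 mm long, and retrograde transport covers roughly 50 to 100 mm or more per day. Transit therefore takes hours, and somata accumulate ample dye over a few days. Even if the whole one-third slowdown carried over to retrograde delivery, seven days would provide the equivalent of nearly five normal days. Delivery would have to fall severalfold before many cells dropped below the threshold for counting.

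Incomplete collicular coverage or uneven field sampling could also alter counts. However, the great majority of mouse ganglion cells project to the colliculus, 1 μl is a generous volume for that structure, and both genotypes receive the same injection and fixation. Because survivors retain their projections and loss is spatially even, these factors should add scatter without shifting the ratio.

The expected curve therefore follows true survival: about 100% of wild type at 1.5 and 3 months, falling to about 80% at 15 months. The 6-month value depends on when loss begins and how it progresses, and would be roughly 95% with a steady decline from 3 months. No early labelling deficit is expected.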